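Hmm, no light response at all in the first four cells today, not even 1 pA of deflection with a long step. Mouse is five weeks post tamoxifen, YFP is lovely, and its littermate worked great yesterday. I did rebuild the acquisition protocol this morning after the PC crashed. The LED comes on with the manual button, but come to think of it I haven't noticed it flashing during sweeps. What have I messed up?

Your rebuilt protocol almost certainly isn't triggering the LED. Check that the output wired to the driver is enabled and has a pulse assigned in the waveform, with the right duration and amplitude (usually 5 V for TTL). Then make sure the driver is in external trigger or modulation mode, since manual mode may ignore commands.

Run a 500 ms pulse and watch for blue light on a card under the objective. If there's none, put the command cable on a scope. No pulse means the protocol, channel mapping or cable, while a good pulse means the driver mode or input.

Yesterday's data file may let you recover the working protocol. Once it flashes, retest your current cell if you still have it, and don't count those four as nonresponders.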